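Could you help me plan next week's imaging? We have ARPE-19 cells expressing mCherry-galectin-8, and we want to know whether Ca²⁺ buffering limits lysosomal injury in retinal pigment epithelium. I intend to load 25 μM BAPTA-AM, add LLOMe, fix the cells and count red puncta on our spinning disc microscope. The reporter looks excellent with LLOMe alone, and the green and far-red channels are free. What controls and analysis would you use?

Use your free channels for endogenous galectin-3 and LAMP1, and base the damage comparison on galectin-3. In macrophage phagosomes, BAPTA-AM can prevent galectin-8 recruitment while galectin-3 still marks the injury. Your red puncta could likewise disappear without any protection. This is not established for LLOMe or overexpressed reporters, so the co-stain will be your test.

1. Pilot LLOMe doses and times until vehicle cells show distinct, unsaturated galectin-3 labelling, since it favours later, extensive damage.
2. Prepare vehicle, 25 μM BAPTA-AM and 25 μM EGTA-AM wells, each with and without LLOMe. The slower EGTA helps probe whether fast, local signals matter.
3. Segment every channel on its own, and tally galectin-3-only, galectin-8-only and double-positive compartments.
4. Let D be all galectin-3-positive compartments per cell, or their fraction of lysosomes if lysosome numbers differ. Compare mean D(LLOMe) − mean D(uninjured) between arms, paired by independent experiment.
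5. Present mCherry separately, including the share of galectin-3-positive compartments carrying it. Losing mCherry while galectin-3 persists points to failed recruitment.
6. Measure preloaded dextran release before claiming protection or ruling out differences in small lesions.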